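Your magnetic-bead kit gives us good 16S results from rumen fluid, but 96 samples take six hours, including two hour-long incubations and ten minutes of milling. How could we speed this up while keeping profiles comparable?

I would shorten the two incubations first and leave the milling alone. Milling takes only ten minutes and strongly affects recovery of tough Gram-positives and methanogens, so changing it is the likeliest way to shift your profiles.

The safe reduction depends on what each incubation does. For proteinase K or heated lysis, try 15 to 20 minutes at the existing temperature in a preheated shaking block. For lysozyme, start with 30 minutes, while RNase treatment or bead binding usually needs only 10 to 15. That should save 60 to 100 minutes.

Most of the remaining time is probably handling. Mill in a 96-well format if you can keep the disruption equivalent, dispense washes during the incubations, and use a multichannel or 96-channel pipette. A magnetic particle processor can finish purification in about 30 to 45 minutes. Around four hours is a reasonable manual target, or three with automation. Keep the washes and drying intact, since rumen inhibitors and residual ethanol both impair PCR.

Before switching, split eight varied samples and extract them in duplicate by both methods, with blanks and a whole-cell mock community. Sequence them together, and accept the change if differences between methods resemble those between duplicates. Watch Ruminococcus, the Firmicutes to Bacteroidetes ratio and, if your primers cover it, Methanobrevibacter. If these fall, restore the enzymatic lysis step first.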